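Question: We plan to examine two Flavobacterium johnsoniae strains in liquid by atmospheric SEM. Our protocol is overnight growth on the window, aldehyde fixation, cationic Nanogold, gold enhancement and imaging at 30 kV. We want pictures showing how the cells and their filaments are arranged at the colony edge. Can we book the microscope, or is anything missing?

Best answer: Whenever one fixed treatment must reveal several things, I ask whether it suffices for the faintest, since whatever falls short will seem not to exist. In DNA-binding maps, for instance, a regulator induced at one dose can appear to lack sites that it occupies at a higher one.

For that to hurt you, something you need must lie below the stain's reach. With enhanced gold, this happens to released membrane vesicles, probably because such small objects collect little metal. People counting those have to follow up with osmium, thiocarbohydrazide, more osmium, uranyl acetate and lead.

You want cell outlines and filaments, and gold alone is known to show both in this species in liquid. Book your session, label for 20 minutes at 6 µM, enhance for ten, and image under about 10 mg/mL glucose.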